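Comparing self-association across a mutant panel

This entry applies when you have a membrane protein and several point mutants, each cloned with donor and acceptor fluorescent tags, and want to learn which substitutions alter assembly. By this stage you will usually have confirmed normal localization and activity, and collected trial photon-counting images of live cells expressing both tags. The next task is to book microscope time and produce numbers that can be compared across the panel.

1. Prepare a donor-only dish for every variant, every session, beside its donor-plus-acceptor dish. One substitution far from the tag can be accompanied by a baseline change as big as the FRET signal. Normal localization and activity do not exclude this, so wild type cannot stand in.

2. Compare those baselines under identical settings in the same compartment. Such changes are unexplained and their prevalence is unknown, so only measurement reveals them. For outliers, confirm the construct and record emission, because altered spectra affect crosstalk, detection corrections and the Förster radius.

3. Calculate E = 1 − τDA/τD within each variant, dividing its amplitude-weighted lifetime with acceptor by that without. Borrowing a reference that is too short understates FRET and can make it negative. One that is too long overstates it.

4. Vary donor to acceptor from 1:1 to 1:40, measure expression, and include a non-interacting membrane control. Keep density low, because crowded proteins transfer energy without binding.

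5. Test your conclusion by another technique, because a mutant with less FRET may still dimerize.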